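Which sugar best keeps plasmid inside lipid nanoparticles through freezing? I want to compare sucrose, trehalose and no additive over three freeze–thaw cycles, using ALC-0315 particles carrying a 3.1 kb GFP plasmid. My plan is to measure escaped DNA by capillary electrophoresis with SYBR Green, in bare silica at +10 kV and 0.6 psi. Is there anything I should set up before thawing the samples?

Switch to −10 kV with 0.6 psi, using a dynamic neutral coating to suppress electroosmotic flow. Free DNA then emerges before the particles. At your planned settings it co-migrates with them, so a failing sugar could look protective. The support for both points is limited to one plasmid, without quantification.

Use a 50 µm capillary, 40 cm long and 30 cm to the detector, with 25 mM Tris at pH 8.0 containing 1:10,000 SYBR Green. Stain with 10% v/v of 1:100 dye.

Check that a plasmid spike and propanol disruption (10–50% v/v, 10 minutes, room temperature) each enlarge the early peak where pure plasmid runs. DNA–lipid complexes could still share that peak. For each formulation, run plasmid, intact particles and two known spikes in both modes.

Where a separate peak grows as expected, try calculating 100 × free ÷ total DNA from intact and fully disrupted aliquots, each with matrix-matched standards. Area shares mislead because disruption increases fluorescence. Rank the sugars on those calibrated values, or use an independent assay if neither mode passes.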